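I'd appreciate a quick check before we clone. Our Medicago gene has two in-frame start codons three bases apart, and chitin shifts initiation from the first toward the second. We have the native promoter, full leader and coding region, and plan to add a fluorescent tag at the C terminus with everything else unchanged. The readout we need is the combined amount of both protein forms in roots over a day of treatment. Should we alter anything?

Go ahead as planned. Ribosomes scanning past the first start are a problem when a product must come only from the second and stay off at rest. That calls for a frameshift, a strong first context and roughly 15 added nucleotides between the starts. You want the sum of both forms, however, and both will carry your tag, so resting initiation at either start is real signal. Rebuilding the junction would distort the amount you are measuring. Keep it native and run a matched mock time course.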